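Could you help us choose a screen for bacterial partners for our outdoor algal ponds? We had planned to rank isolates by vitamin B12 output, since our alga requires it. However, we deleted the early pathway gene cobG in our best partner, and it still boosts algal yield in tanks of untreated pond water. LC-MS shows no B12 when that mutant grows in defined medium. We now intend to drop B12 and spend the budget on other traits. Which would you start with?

Keep B12 on the list until you have tested one more mutant. Many bacteria can finish B12 from cobinamide, which pond microbes may supply. Your cobG mutant retains the finishing enzymes, so you could be discarding the very trait that works.

1. Delete the downstream cobalamin synthase gene in frame in the same parent. Compare parent and both mutants in pond water.
2. Culture each with and without a noninhibitory dose of cobinamide, including solvent and cobinamide-only controls. Measure B12 by LC-MS and test support of algal growth.
3. Complement the new deletion, assay the water for both compounds, and count the bacteria, since poor growth could mimic a loss of benefit.

If only the downstream deletion reduces yield, and feeding rescues the cobG mutant but not the new one, salvage is likely. In that case, screen for B12 both with and without cobinamide, or you will miss useful partners. If both deletions reduce yield, keep your original screen. If neither does, moving to other traits is reasonable for these ponds.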